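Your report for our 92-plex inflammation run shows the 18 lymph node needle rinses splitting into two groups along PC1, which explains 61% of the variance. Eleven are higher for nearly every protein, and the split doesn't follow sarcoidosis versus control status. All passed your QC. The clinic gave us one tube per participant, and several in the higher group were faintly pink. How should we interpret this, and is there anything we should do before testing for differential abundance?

PC1 most likely reflects how much material each rinse contained, possibly because the clinic sent different passes or flushes. Without suction, second passes can be both pinker and richer in node proteins, while later flushes are weaker. That pass effect is uncertain in diseased nodes, and blood carryover or rinse volume could also contribute. Assay QC wouldn't catch these.

Before testing, ask about each tube's pass, flush, suction, volume and spin delay. Compare PC1 with those, color, hemoglobin and total protein. Hemoglobin may simply track pass, so assay similarly diluted blood to see whether carryover could explain the signal.

If passes differ, include pass as a covariate. For dilution, center each sample on its median log abundance across well-detected proteins. For confirmed carryover, include hemoglobin. Without records or leftover sample, use PC1 instead, keeping to one adjustment with only 18 participants.

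Keep both groups, including the pink tubes, control the false discovery rate, and trust most the hits whose direction agrees in both groups.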